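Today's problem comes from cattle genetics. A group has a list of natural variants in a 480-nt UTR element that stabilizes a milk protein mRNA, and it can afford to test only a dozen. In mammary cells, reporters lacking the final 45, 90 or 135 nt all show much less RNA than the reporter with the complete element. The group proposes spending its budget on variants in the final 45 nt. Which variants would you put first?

Your ranking depends on where the functional core lies, and these data haven't located it. Suppose the tail forms a large structure that contributes nothing to stability. Each deletion could leave a piece of it free to interfere with a core farther upstream. You would get three failures and spend the whole budget on dispensable sequence.

So buy a few more deletions first. Predict the folding, go beyond the entire terminal structure, and make several cuts there, 5–10 nt apart. Divide each construct's gain over the empty reporter by the complete element's gain, and use control noise to decide what counts as active. Continue until deeper cuts stay inactive even with the next domain gone. The shortest consistently active fragment sets the boundary, whatever the longer ones did.

Repeat from the other end, confirm that the doubly trimmed fragment works, and give priority to variants inside it. Outside variants rank lower, although they could still alter folding.

We have too little evidence to say how often activity returns. If it doesn't here, the group's proposal is reasonable.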